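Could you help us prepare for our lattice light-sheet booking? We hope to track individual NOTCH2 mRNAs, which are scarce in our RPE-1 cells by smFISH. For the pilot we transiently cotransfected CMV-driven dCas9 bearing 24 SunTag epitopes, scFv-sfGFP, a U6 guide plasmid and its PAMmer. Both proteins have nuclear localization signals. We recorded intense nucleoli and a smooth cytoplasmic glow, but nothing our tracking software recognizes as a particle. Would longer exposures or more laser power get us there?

More light would brighten the glow along with any spots. Your nucleoli suggest that much of the dCas9 has no guide, and SunTag amplifies empty protein just as well as bound protein. Fix that balance before using the booking.

1. Most importantly, replace the guide vector with one carrying six independent cassettes, each comprising U6, spacer, scaffold and Pol III terminator. Since your transcript is scarce, choose three sites, give each two cassettes, and order a PAMmer for each. Full occupancy would recruit up to 72 fluorophores per RNA. Put a separate mCherry marker on the backbone.
2. Clone by Gibson assembly with a different linker at every junction. Use recombination-deficient bacteria and check the final preparation for lost repeats. Make one-cassette and three-cassette comparators and equally sized non-targeting plasmids.
3. Move dCas9-SunTag from CMV to Tet-On, keeping it and the scFv nuclear-localized. An inducible line will let you add doxycycline 12 hours before the guides. Try around 1 µg/mL, and settle on a dose at which you can see nuclei but the cytoplasm stays dark without guide.
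4. Transfect the array with all three PAMmers and allow about 24 hours.
5. On an ordinary confocal, measure around 100 mCherry-positive cells per condition. Subtract background from both compartment means and divide cytoplasm by nucleus. Look for dimmer nucleoli, ratios above the matched controls and discrete spots. A rare RNA may shift the ratio only slightly, so use an abundant target to check that it rises with cassette number. If nucleoli still dominate, revisit guide supply before changing sites.
6. Before tracking, show that spots coincide with NOTCH2 smFISH, that PAM-proximal mismatches weaken them, and that NOTCH2 RNA and protein levels hold steady.

I cannot promise that six is ideal for RPE-1, since the evidence mostly concerns abundant RNAs in U2OS. Your comparators will help you decide.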